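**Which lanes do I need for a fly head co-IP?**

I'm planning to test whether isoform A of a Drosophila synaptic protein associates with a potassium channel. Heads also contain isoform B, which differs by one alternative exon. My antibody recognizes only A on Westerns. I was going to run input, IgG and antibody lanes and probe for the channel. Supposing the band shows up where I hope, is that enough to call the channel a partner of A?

**Best answer**

Repeat the pulldown with heads from flies that lack A but still make B. That tests whether recovering the channel actually requires A. A whole-gene null won't do, because it removes B too.

The concern is that an antibody can be selective on a Western and still catch the sister isoform from lysate. This is established for an anti-PKM2 antibody in CHAPS extracts of human HeLa cells, where PKM1 and IP3 receptors come down without PKM2. Yours may behave well, but your three lanes can't tell you, since IgG says nothing about what your antibody's binding site catches.

1. Extract wild-type and A-null heads in parallel and match their protein concentrations.
2. Split each extract between antibody beads and beads with the same amount of IgG. You can adapt the human-cell starting conditions of 1 mg of protein in 1 mL of CHAPS buffer and 0.6 µg of antibody, rotated overnight at 4 °C.
3. Wash, elute, and run all four eluates beside 10 µg of each input.
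4. Probe for A, the channel and B, using a B-selective antibody. Run twin membranes if A and B overlap. Look for B even when the input shows none, as the beads sample far more extract.
5. Read B in the mutant eluate. There it shows capture without A, whereas in wild type it might just be oligomerized with A.
6. Compare B between inputs. Removing one isoform can raise the other, which may make cross-capture look worse.

If the channel remains above IgG in the mutant, you can't say which isoform carries it, though A is still possible. I'd first try a different antibody validated by IP from null flies.

Call it a partner of A only when the channel is in the mutant input and gone from the mutant pulldown.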